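Dear student,

A well of primary blood vessel cells can receive extra plasmid and still make barely any of its protein. The cells probably recognise the DNA as foreign and suppress its expression. Repetition won't cure this, because whenever a procedure provokes the cells, every replicate carries the same distortion.

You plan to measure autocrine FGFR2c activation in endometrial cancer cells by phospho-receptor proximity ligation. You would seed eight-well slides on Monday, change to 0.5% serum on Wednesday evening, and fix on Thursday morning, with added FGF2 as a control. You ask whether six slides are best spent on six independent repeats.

Wednesday's medium change, like that plasmid, is something the cells may react to, though by a different route. Starvation can silence their loop, probably by reducing their own FGF2, and leave your positive control strong. Six repeats could agree on a false negative. Some labs find that other FGF loops carry on without serum, so your design must check which way your line behaves.

I would run three independent pairs. Each Wednesday, give the main slide fresh 10% serum and its partner 0.5% for 16 hours. On both, finish with 30 minutes of vehicle, 10 ng/mL FGF2, 300 nM infigratinib to block the receptor, or the combination. Reserve an unstimulated well on every slide for FGF2 staining, and compare ligand with spots per nucleus before dropping either condition.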